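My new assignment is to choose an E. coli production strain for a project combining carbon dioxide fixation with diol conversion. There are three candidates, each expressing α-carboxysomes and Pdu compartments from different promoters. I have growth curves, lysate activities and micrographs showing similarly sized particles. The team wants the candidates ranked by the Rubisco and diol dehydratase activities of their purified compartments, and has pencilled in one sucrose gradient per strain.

What would that gradient actually sample? The carboxysome procedure can recover Rubisco while missing the dehydratase-bearing particles altogether, whatever their diameter. I could end up rejecting a good strain because of how I extracted it.

So three candidates mean six preparations. I will divide every culture before breaking the cells. One share follows the established carboxysome route of sonication, clarification, pelleting at 47,000 × g and sucrose separation. Its partner follows the established Pdu route of gentle B-PER II lysis, clarification and pelleting at 20,000 × g. Neither recipe gets altered, since an unexplained selectivity gives me no basis for designing a shared one.

All six then get both enzyme assays, both shell blots and an electron microscope check. I will compare strains within a given procedure, and keep the discards to trace missing activity.

I cannot take this behaviour for granted in E. coli, as the evidence comes from Salmonella. Single-operon strains processed both ways will reveal selectivity and carry-over here. They also give me a baseline, since co-expression may lower both activities, perhaps by half for dehydratase per milligram of protein.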